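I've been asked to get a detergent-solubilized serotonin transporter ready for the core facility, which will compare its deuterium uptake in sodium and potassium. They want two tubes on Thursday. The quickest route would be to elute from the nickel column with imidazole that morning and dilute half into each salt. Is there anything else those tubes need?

They need dialysis. With imidazole present, this transporter exchanges more in several regions in potassium but hardly differs in sodium, so matching the carryover won't cancel it. Is imidazole itself doing that? My best guess is yes, with some room for stray sodium or handling to play a part.

The facility couldn't sort this out by peptide position, because real potassium responses overlap the affected regions. I'll purify earlier, dialyze one portion into each ion buffer, and count a difference as ion-dependent only if it appears in those samples.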